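How far does a finding of "no effect" travel? A low dose of sulfonamide leaves certain tuberculosis strains growing in standard broth. Add vitamin B12, which they probably encounter inside host cells, and that dose stops them, because B12 switches off the substitute for an enzyme that they lack in working form. In general, a test that omits part of the real setting can miss a sensitivity that exists only there.

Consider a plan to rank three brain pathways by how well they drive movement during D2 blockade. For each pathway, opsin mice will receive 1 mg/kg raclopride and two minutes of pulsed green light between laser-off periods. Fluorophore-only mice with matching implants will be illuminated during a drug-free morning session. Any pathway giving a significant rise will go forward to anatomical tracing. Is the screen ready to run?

One ingredient of the real experiment is absent from its control. The drug-free session is the standard broth, raclopride is the B12, and illumination is the dose that seems to do nothing. If the drug creates a response to illumination, all three pathways could pass without any of them contributing.

The screen needs amending, because raclopride-treated mice can move more during green laser pulses even when they carry no opsin. The explanation may be arousal from partial sedation, and the size in other setups is unknown. Run each pathway's opsin and control mice under both vehicle and raclopride, with equal light power and exposure history. Express each response as light-on minus baseline distance per minute. Rank pathways by the opsin group's excess over its drugged controls, and advance only those whose confidence interval lies above zero.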